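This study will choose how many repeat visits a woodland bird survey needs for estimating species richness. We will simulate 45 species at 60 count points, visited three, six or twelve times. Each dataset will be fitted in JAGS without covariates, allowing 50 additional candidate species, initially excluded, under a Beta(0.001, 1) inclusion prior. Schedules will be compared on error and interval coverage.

Twelve visits may find virtually every species, and such surveys give this model its worst richness R-hats, which longer runs need not fix. R-hat alone will therefore disqualify no schedule.

When it stays above 1.1, we will check community occupancy and detection parameters separately, add a chain starting with all candidates included, and tabulate richness per chain after equal burn-in. Fits pass if those parameters converge and all chains leave the observed count only briefly. Stuck or start-dependent fits will be tallied and their intervals set aside. We will choose the fewest visits giving accurate, verified estimates.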